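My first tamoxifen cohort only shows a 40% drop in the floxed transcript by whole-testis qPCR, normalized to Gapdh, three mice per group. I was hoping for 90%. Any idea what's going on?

A 40% drop may hide very good deletion, because whole testis includes somatic cells and older germ cells carrying RNA made before tamoxifen. Check your primers first, though. Unless one sits within the floxed exon, you may be measuring a stable deleted transcript.

If the primers are right, stain sections for the protein or run the qPCR on sorted germ cells. Uniform loss in the target cells means dilution, whereas a mosaic means incomplete recombination or escapers replacing mutant cells. Check testis weights and histology too, since cell loss skews Gapdh normalization, and add a germ cell reference such as Ddx4.

For poor recombination, use flox/null males and five daily doses of fresh tamoxifen at 75-100 mg/kg. If mutant cells are disappearing, harvest earlier, since spermatocytes can lose a protein and die within days. The window depends on the gene, so try 0, 2 and 4 days after the last dose and take the earliest with good depletion and near-normal cell counts.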